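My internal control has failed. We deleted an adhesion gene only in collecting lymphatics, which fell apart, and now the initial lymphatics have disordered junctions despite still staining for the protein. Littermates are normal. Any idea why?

My best bet is that this is a real, secondary effect of the collector failure. Initial lymphatics drain into those vessels, and their buttons can become disordered within a couple of weeks with the protein still present. Altered flow is a plausible but unproven cause, and back pressure, oedema and inflammation may contribute. That makes them unsuitable as an internal control, so use matching segments from Cre-negative littermates, tamoxifen-treated if the line is inducible.

The next possibility is partial deletion in the initial lymphatics, since mosaic loss is easy to miss and long-lived or truncated protein can still stain. Check a Cre reporter cell by cell, compare junctional intensity with littermates, and see whether the antibody's epitope survives the deletion. Reporters can differ from your allele, so the firmer test is recombination PCR on sorted LYVE1-high lymphatic endothelial cells. Damaged collectors can acquire LYVE1 and contaminate that sort, so check a positive result in whole mounts, identifying capillaries by their blind ends and position. Cre toxicity is less likely, and Cre-positive mice without the floxed allele will test for it.

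The quickest discriminator is a short time course, staining VE-cadherin, LYVE1 and your protein, with a tracer injection before harvest. If collectors leak first and reporter-negative capillaries change later, worst where drainage is poorest, the effect is very likely secondary. Simultaneous changes confined to recombined cells point to the driver, and call for lower induction or a tighter Cre. If it stays ambiguous, ligate collectors in wild-type mice to see whether obstruction alone reproduces it.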